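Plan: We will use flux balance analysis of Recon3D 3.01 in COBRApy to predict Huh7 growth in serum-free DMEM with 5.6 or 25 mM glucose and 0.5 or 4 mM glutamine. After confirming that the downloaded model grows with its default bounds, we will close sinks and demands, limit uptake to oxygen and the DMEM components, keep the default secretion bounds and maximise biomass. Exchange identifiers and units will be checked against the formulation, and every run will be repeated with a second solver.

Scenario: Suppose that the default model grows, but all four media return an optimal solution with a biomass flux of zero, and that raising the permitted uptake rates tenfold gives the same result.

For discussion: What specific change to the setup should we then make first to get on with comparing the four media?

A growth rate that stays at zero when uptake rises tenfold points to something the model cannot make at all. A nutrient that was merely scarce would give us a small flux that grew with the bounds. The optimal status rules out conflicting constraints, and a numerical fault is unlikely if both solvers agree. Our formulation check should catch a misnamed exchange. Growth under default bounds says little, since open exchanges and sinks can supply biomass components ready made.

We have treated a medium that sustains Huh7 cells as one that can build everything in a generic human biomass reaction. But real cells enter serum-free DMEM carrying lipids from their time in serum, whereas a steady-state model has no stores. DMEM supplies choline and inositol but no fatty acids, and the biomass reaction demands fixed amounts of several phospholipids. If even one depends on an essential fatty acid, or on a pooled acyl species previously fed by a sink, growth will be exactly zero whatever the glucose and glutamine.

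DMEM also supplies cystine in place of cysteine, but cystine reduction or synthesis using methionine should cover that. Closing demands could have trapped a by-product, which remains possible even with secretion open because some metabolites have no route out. Before pursuing that, we should ask whether the pooled acyl species have any synthesis route at all. It is a finding from limited computational experiments on Recon3D 3.01, rather than deducible from these results, that they do not. The model makes real acyl-CoAs but cannot turn them into the generic Rtotal, Rtotal2 and Rtotal3 groups in its phospholipids. By default, a triglyceride sink supplies those groups for free. A quick check with temporary demands should find the real acyl-CoAs available and lysophosphatidic acid blocked.

We will therefore leave the medium alone and patch the network. One reversible cytosolic reaction will pool one each of stearoyl-CoA, palmitoyl-CoA, oleoyl-CoA and octadecadienoyl-CoA into four Rtotal-CoA, with that ratio recorded as an assumption. Two more will interconvert Rtotal-CoA with Rtotal2-CoA and Rtotal3-CoA. Because one blocked donor disables the pool, we will verify each, especially the octadecadienoyl isomer, since human cells cannot make linoleate. Once the patched model also proves unable to make ATP or carbon from nothing, we can compare the four media, returning to trapped by-products only if growth stays at zero.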